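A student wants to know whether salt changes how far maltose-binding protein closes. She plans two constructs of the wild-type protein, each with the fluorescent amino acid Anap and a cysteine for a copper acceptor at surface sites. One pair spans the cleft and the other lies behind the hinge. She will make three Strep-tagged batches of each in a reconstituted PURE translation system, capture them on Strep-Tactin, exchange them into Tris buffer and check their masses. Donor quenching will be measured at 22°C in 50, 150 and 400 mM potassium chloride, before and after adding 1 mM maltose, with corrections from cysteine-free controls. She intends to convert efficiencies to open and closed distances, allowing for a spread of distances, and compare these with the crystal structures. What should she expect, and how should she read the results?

Maltose should bring the cleft pair closer and increase quenching, while the pair behind the hinge should move apart and quench less. Distances will probably fall within a few ångströms of crystal-based expectations once the probes' reach is allowed for. The closed state is likely to change little with salt, although that prediction is less secure than the directions of movement.

Several things could imitate altered closure. Wild-type protein purified from cells can retain bound sugar and appear partly closed beforehand, but a reconstituted translation system offers little source of maltodextrins, and affinity capture on Strep-Tactin avoids maltose elution. Salt might weaken binding and leave a mixture of states, but 1 mM maltose is about a thousand times the dissociation constant, so even a tenfold change would leave the protein saturated. Truncated or incorrectly made products should show up in the mass checks.

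Salt could also affect the probes. Changes in Anap brightness and nonspecific copper quenching are covered by the cysteine-free controls, and modest changes in quantum yield affect the Förster distance only through a sixth root. Reduced copper occupancy would escape those controls and masquerade as a longer distance. Here the paired constructs help, because losing acceptor would lower efficiency at both sites, whereas incomplete closure would lower it across the cleft and raise it behind the hinge. The maltose-free measurements offer a further comparison, since a probe effect would probably appear in both states.

She should go ahead as planned. Opposing shifts in the two maltose-bound constructs, exceeding the variation among batches, would support an effect of salt on average closure, though intensities alone cannot separate a changed angle from a changed mixture of conformations. Shifts in the same direction, or at only one site, would point towards probe or local effects. A constant offset from the crystal structures would say little about salt.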